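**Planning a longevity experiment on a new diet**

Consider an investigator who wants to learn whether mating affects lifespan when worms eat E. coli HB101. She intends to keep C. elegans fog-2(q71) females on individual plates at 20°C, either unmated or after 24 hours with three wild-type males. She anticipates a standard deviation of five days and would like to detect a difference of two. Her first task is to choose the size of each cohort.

Cohort size depends heavily on how many animals will die of something other than age. About nine in ten self-fertile wild-type hermaphrodites die of old age, so customary designs include few spares. For fog-2(q71) females kept singly on OP50 at 20°C, the planning figure is only 40–45%. More than half of unmated females rupture through the vulva. After brief mating, rupture is rare, but roughly half are killed by larvae hatching within them. A customary cohort thus supplies about half the intended data.

Laboratories differ in their results, and HB101 is a different food, so these figures give the investigator a provisional budget and a reason to check. She should begin by following about 30 unmated and 30 briefly mated females concurrently on HB101 until all have died. Stopping sooner would miss later losses.

The calculation then has three stages. First, the number of age-related deaths required for 80% power at two-sided 5% significance is approximately 16 × (standard deviation / difference)², which is 100 per group here. Second, this number is divided by retention. The default range gives about 225–250 animals, and a conservative 0.33 gives about 300. Each group's pilot rate replaces the default, with some margin for the imprecision of a small sample. Third, the mated cohort is divided by the mating success rate. If four pairings in five worked, for example, 250 would become 313.

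Exclusion criteria should be written in advance, with rupture defined as the intestine protruding out through the vulva. Every loss needs a date and a cause, tabulated by group, since equal totals need not mean equivalent losses.

No increase in numbers makes the remaining animals representative. The reported lifespan belongs to those that avoided rupture and internal hatching, and a second comparison should treat both as deaths.

The investigator should therefore plan around 250 females per group, plus extra pairings, and commit once the HB101 pilot is complete.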